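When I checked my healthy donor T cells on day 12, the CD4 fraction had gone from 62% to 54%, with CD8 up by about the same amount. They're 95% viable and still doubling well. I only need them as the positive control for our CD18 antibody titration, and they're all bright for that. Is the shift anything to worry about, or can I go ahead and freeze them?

Go ahead and freeze them. An eight-point shift by day 12 is ordinary, because CD8 cells often expand a little faster than CD4 cells in stimulated cultures. Both subsets express CD18, so your bright, 95% viable cells are a good positive control.

Remove any activation beads and freeze while they are still growing well, at 5 to 10 million per ml in 90% FCS with 10% DMSO or your usual freezing medium. Cool them in a controlled-rate container at minus 80°C overnight, then transfer to liquid nitrogen. Make enough single-use vials to check future antibody lots against the same batch.

For the titration, thaw a vial and rest the cells for a few hours, or overnight with IL-2. Try six to eight twofold dilutions, starting at twice the recommended amount, with a viability dye and constant cell number, volume and staining time. Choose the lowest concentration that reaches the signal plateau with low background. Activated T cells usually carry more CD18 than resting ones, so expect fresh lymphocytes to look somewhat dimmer at the same settings.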